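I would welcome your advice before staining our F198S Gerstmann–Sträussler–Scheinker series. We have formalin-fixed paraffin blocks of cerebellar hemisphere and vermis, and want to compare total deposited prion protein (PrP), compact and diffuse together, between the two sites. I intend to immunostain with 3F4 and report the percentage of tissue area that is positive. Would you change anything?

Your approach fits the question. The difficulty with fixed F198S cerebellum comes when someone wants the amyloid cores alone. The dyes pFTAA and HS-84 show rims and miss those cores, while PrP immunostaining takes in far more than the core. You want compact and diffuse deposits together, and a mid-region antibody such as 3F4 detects both. The larger area is exactly what belongs in your result.

Pretreat the sections with 88% formic acid at room temperature for 15 minutes, then use the antibody at 1:500. Keep to this epitope, because antibodies directed at the ends of PrP would leave out the cores.

Run each donor's two sites in the same batch, alongside a known positive section and a control without primary antibody. Sample comparable cortical layers, exclude folds and tears, and hold the imaging settings and threshold constant. Divide positive area by tissue area examined and multiply by 100.

Go ahead with 3F4, and compare hemisphere with vermis within each donor.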